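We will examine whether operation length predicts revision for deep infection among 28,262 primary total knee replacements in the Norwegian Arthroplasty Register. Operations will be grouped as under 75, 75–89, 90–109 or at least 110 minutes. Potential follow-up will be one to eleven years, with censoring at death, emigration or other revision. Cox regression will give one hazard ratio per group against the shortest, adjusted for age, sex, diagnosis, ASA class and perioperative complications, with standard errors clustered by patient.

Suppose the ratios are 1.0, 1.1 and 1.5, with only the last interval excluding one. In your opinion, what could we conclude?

The obvious reading is that operations lasting at least 110 minutes carry about a 50% higher adjusted hazard of revision for deep infection than those under 75 minutes, with no clear increase in the middle groups.

One might question using a single ratio over as much as eleven years. Contamination during surgery should mainly cause early infections, whereas late, blood-borne infections should depend little on operating time. The ratio would then be an average of a stronger early association and a weaker late one. To overturn the reading, however, the association would have to reverse substantially later, and there is no good reason for long surgery to protect against late infection. Cox estimates are also weighted towards the times when events occur. Infection revisions concentrate in the first year or two, and every knee has at least a year of potential follow-up, so the estimate already largely reflects the relevant period. A fading effect would make 1.5 a modest understatement of the early ratio, and would not create a false association.

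The straightforward reading holds. Operations of 110 minutes or more predict a roughly 1.5-fold hazard of revision for deep infection, averaged over follow-up and after the stated adjustments, while no increase is demonstrated at 75 to 109 minutes. That makes long duration a risk marker, which is what you set out to test, without establishing a sharp threshold or that operating faster would itself prevent infection.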